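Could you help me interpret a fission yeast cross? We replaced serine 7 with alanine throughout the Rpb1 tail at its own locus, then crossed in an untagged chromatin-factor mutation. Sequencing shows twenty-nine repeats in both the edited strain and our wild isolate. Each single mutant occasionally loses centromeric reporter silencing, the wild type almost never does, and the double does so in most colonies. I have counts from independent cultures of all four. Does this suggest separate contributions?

A genetic interaction reflects every change in the strain, including any change in repeat number. When substitutions are built on a shortened array, the lost repeats are an extra mutation that can make a shared pathway look like two. Your edited tail and your wild-type tail both have twenty-nine repeats, so that concern does not apply, and your four genotypes are the right comparison.

Go ahead with the standard analysis. Calculate the fraction of derepressed colonies in each culture, and estimate the single-mutant frequencies a and b. Because your background is negligible, independent effects predict a + b − ab, while epistasis predicts about max(a, b). Compare the double mutant with both, treating cultures as the replicates and carrying through the uncertainty in a and b.

If the double clearly exceeds the independent expectation, as your description suggests, report synergy. That makes separate contributions to silencing plausible, with the ordinary qualification that two partial-function alleles in one pathway can also enhance each other. You can write this up from the strains you have.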